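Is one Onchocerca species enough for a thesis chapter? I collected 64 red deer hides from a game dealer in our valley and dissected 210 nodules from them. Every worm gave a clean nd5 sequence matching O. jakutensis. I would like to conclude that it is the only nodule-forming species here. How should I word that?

Write that O. jakutensis was confirmed in your observed proportion of deer, and that O. flexuosa was inadequately sampled and may be common. Skinning takes O. jakutensis nodules off with the hide but usually leaves O. flexuosa in the back-muscle fascia, so your sequences describe only what the dealer handed over.

To establish composition, go back and examine matched hides and untrimmed carcasses, chosen regardless of visible nodules. Cover the inner hide, the fascia from shoulder blades to sacrum, and the thighs. Identify worms from both surfaces by morphology and nd5.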